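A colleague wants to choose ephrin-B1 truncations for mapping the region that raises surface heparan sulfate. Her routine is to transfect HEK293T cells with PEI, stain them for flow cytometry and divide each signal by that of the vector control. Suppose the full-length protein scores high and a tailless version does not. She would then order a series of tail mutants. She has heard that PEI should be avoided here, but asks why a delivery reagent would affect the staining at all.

PEI lowers surface heparan sulfate staining in these cells, and ephrin-B1 stands out against that depressed baseline. As a polycation, PEI binds the negatively charged chains. The likely explanation is that it drives endocytosis of the proteoglycans and ephrin-B1 slows the loss, although masking by leftover PEI is also possible. Changing the reagent works either way.

The weak point in her routine is therefore the phenotype she intends to map. Dividing by a PEI-treated control rewards any construct that offsets PEI, so her mutants could end up locating only that activity. In bench experience, Lipofectamine preserves normal staining and gives no ephrin-B1 increase.

She should deliver full-length, tailless and empty constructs with Lipofectamine, keep untreated cells, measure expression in parallel samples, and compare 10E4 antibody staining on viable cells. She should expect full-length ephrin-B1 to match the vector despite good expression. With that result, there is no rise above normal to map, and she should drop the order for tail mutants.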